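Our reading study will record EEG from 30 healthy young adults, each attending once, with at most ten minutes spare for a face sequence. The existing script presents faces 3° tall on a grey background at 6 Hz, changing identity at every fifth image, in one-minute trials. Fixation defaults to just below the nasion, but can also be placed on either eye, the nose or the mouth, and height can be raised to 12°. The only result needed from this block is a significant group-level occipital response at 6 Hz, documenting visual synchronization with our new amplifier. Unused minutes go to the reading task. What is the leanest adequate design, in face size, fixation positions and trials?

What you will record is a spectral peak at the rate at which images appear, and what you want to show is that the amplifier captures visually driven activity. Those are very close. The 6 Hz peak pools responses to luminance, contrast, contours and faces, but any of them serves your purpose. The identity change produces a separate, weaker response at 1.2 Hz and its harmonics. Its fifth harmonic falls at 6 Hz, which is harmless here because that is also visual activity locked to the sequence.

Fixation position changes which features fall on the fovea and can shift the amplitude and scalp distribution of the response. That would matter for a claim about identity processing, but none of your positions should abolish the general occipital response, so sampling several buys you nothing. A larger face would probably raise the amplitude, yet a central 3° image already drives a substantial area of visual cortex. I see no need to alter the script.

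Duration is also favourable. One minute gives about 360 cycles and a frequency resolution near 0.017 Hz, concentrating the response in a narrow bin while background EEG spreads across many. Blinks and an occasional poor recording might spoil an individual result, but you need only a group effect across 30 people. Averaging amplitude spectra keeps differences in phase between participants from cancelling it. Electrical pickup could in principle imitate a response, but mains and screen refresh frequencies lie far above 6 Hz, and a small image changing on a distant monitor is an implausible source of an occipital peak.

Run one 60-second trial per participant, with the existing 3° faces and default fixation just below the nasion. Test the 6 Hz amplitude, averaged over preselected occipital electrodes, against neighbouring frequency bins across participants. I am very confident this will be adequate, and the remaining nine minutes or so can go to reading.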